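A fish breeder would assume that sole semen can wait a few minutes to be measured before dilution. I read that even this costs motility, probably because the urine that comes with it activates the sperm early.

Sediment microbiologists likewise trust mercuric chloride to halt their samples. Yet cells sometimes keep respiring labelled substrate in the stored vials, inflating the labelled carbon dioxide. My note on both: a sample keeps changing until something really stops it.

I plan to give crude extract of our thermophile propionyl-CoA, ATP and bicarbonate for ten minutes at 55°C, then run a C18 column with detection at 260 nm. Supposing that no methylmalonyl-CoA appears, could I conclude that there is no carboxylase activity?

My product would spend minutes in reactive company, where original forms dwindle and their successors build up. The thioester is my motile sperm, and its free acid is my extra carbon dioxide, except that my detector can't see it. With a one-minute half-life, say, only 14% of what was made would remain. So I couldn't call the enzyme inactive.

Faster handling afterwards won't help, because hot extract can hydrolyse methylmalonyl-CoA faster than it accumulates during the assay itself, without any downstream metabolism. I'll use 40 mM [¹³C]bicarbonate and look first for [¹³C]methylmalonate at 0, 5 and 10 minutes. After drying and MTBSTFA treatment, I'll follow m/z 290 by GC-MS, subtract the natural contribution, and require a rise that depends on ATP and propionyl-CoA.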